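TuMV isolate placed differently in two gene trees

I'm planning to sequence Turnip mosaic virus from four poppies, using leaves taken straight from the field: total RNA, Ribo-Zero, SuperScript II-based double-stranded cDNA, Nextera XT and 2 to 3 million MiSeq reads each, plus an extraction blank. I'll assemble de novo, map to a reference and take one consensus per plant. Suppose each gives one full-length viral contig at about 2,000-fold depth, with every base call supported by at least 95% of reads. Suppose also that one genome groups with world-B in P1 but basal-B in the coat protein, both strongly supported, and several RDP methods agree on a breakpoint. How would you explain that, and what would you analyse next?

Conflicting gene trees can reflect either a real mosaic genome or an artificial consensus. A field plant could carry both world-B and basal-B strains, but a blended consensus would require one to dominate P1 and the other the coat protein. With at least 95% agreement at every base, their ratio would have to swing from about 19:1 to 1:19. That is implausible at 2,000-fold depth in a library made without virus-specific amplification, especially with a single de novo contig.

Template switching during reverse transcription or PCR is also too small an effect. It produces scattered minority chimeras, whereas this junction is supported by nearly all reads.

The best explanation is a true recombinant, with world-B ancestry in P1 and basal-B ancestry in the coat protein. Recombination is common in TuMV, and the event need not have occurred in this poppy. The next steps are to locate the breakpoint with similarity plots against a broad set of complete genomes, confirm even coverage and read pairs spanning it, and build separate trees on either side to identify the closest parental lineages. Finding the same breakpoint in public sequences would indicate an established recombinant lineage. The isolate should be classified by segment, since a single whole-genome tree would misrepresent it.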